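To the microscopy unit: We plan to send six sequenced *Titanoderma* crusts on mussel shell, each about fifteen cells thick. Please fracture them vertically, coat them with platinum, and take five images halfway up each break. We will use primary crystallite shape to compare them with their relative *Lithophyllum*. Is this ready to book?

Reply: A fixed imaging height selects one tissue, and if a structure's appearance changes between tissues, a local texture may be mistaken for a trait of the organism.

Halfway up will put us in perithallus. In *Lithophyllum*, this can look granular even when the hypothallus carries regular rhomboids, so your crusts might be wrongly typed as granular. That is only a suspicion for *Titanoderma*, and results differ between labs even for *Lithophyllum*.

Please add a sequenced *Lithophyllum*, and let us check both tissues in both genera. We would find the hypothallus against the shell, or over a buried conceptacle, and image the outermost wall between filaments, face-on, in several cells. The reference should show plates about 0.3–0.4 µm across. Score it in the hypothallus, and compare your crusts using that same layer.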